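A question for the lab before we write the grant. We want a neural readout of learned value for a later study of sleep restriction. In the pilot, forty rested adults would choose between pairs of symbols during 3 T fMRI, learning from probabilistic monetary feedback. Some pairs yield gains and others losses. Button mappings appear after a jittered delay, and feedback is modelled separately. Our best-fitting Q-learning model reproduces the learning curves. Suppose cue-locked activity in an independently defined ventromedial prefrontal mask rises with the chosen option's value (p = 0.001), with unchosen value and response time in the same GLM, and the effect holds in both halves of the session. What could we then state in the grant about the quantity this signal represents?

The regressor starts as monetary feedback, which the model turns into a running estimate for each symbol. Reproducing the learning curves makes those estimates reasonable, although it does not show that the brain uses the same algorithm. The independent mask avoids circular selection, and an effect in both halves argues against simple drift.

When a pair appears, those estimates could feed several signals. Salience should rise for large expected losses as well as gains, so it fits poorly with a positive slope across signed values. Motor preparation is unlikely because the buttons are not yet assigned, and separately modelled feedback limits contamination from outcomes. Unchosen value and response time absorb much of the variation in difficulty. The estimates also feed a sense of having picked the right symbol. Does that confidence move with chosen value in this task? In a gain pair, learning brings choices of the richer symbol and greater certainty together. In a loss pair, choosing the less costly symbol means both a higher value and, usually, a surer choice. Someone can be certain about a losing option, but a pooled positive slope does not show that the signal separates those cases.

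The covariates leave this open. At a given unchosen value, raising chosen value makes the decision clearer, and response time is only a noisy reflection of how sure someone feels. Nothing in the pilot measures that feeling, so any activity it drives can be credited to value. Whether a value effect would remain cannot be worked out without measuring both.

I would write that ventromedial prefrontal activity covaries with estimated chosen value, with decision confidence an unresolved alternative explanation. I would also have participants rate their confidence on each trial before the outcome, and let the standardised ratings compete with standardised chosen value in a single model. I am confident in that limited wording, and would not yet promise a readout specific to learned value.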